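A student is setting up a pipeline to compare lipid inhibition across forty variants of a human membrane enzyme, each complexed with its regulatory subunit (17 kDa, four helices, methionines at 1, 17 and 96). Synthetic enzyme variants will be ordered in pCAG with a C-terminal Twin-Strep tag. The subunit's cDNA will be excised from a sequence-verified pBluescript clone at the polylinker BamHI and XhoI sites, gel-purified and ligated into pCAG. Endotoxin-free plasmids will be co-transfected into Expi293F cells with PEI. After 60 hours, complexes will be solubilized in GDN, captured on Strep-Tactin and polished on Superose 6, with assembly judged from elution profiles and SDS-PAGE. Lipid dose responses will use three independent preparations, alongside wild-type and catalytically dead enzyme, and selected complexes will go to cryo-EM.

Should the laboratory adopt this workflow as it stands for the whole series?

Comparing forty variants requires each enzyme to receive the same functional regulatory subunit. Tagging only the enzyme could allow subunit-free material through, but elution profiles and SDS-PAGE should expose gross assembly failures. Endogenous enzyme should largely be left behind during capture, with the dead control reporting residual activity. GDN may alter lipid availability, although matched detergent conditions should still permit relative comparisons.

The subunit construct deserves closer attention. Unlike the synthetic enzyme genes, it is transferred as a restriction fragment, bringing whatever sequence precedes its start codon in the pBluescript clone. Sequence verification establishes identity, but not efficient mammalian initiation, and no Kozak context is specified. If the first AUG is weak, some ribosomes will scan past it and start at methionine 17. Initiation at methionine 96 would remove much of the protein and probably prevent assembly, making it less deceptive.

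A product starting at residue 17 would be only roughly 2 kDa lighter and could retain all four helices. It might assemble normally, elute identically on Superose 6 and be hard to distinguish on a routine gel. Yet if the missing N-terminus contributes to lipid sensing or inhibition, those complexes would respond weakly despite appearing intact. Cryo-EM might not settle the matter, because absent density can also mean disorder.

Using the same subunit plasmid throughout would not necessarily protect the comparison. A poorly inhibited population would compress differences from wild type, and variants acting through the missing segment could appear neutral. Independent preparations would simply reproduce the distortion.

The workflow should be adopted only after two precautions. First, inspect the sequence upstream of methionine 1 and, unless it is already favourable, rebuild the insert with a strong Kozak sequence and no upstream AUG. Second, confirm by intact mass spectrometry that a pilot wild-type complex contains predominantly full-length subunit. Truncation is a plausible risk rather than an established fault, but it is cheap to exclude before committing the series.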